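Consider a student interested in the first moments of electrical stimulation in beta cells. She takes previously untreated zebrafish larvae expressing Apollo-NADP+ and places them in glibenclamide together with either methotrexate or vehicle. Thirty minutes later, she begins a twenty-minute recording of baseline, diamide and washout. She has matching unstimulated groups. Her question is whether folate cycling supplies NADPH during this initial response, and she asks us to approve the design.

She should add the two drugs together, just as she proposes, and compare methotrexate with vehicle.

When would we object to that? We would object if the shared incubation lasted many hours. Sustained stress appears to enlarge the NADP+ pool, and prolonged methotrexate may prevent this by inhibiting NAD kinase. In an eight-hour experiment, we therefore reserve the inhibitor for the final hour.

Now look at her clock. The entire exposure, including imaging, lasts fifty minutes. Methotrexate is already acting as a brief folate block, and her question involves no slow adaptation that it could prevent. Delaying it would only give it less time to act.

So she proceeds normally. She checks that diamide produces similar drops, subtracts the last baseline anisotropy from the last washout value, and measures the time to half of each larva's own recovery. If neither measure differs from vehicle, she reports no detectable folate contribution under these conditions. Her conclusion covers the initial response, which is what she set out to study.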